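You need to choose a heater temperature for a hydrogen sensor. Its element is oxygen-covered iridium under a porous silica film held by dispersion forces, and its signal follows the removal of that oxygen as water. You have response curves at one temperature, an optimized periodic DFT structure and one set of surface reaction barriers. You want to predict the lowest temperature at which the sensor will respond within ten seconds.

Check how the film was treated before extrapolating. Its lateral position during reaction is unknown and may shift a barrier by as much as about 0.7 eV, enough to change a rate constant by many orders of magnitude. One set of barriers cannot reveal whether this affects your temperature, and freezing the film also blocks lifting.

1. Prepare two series from the optimized structure. Free the film entirely in one. In the other, lock every film atom's x and y and let z adjust.
2. Find the paths within each series, relaxing the adsorbates and top metal layers. Include hydrogen entry and water escape through every film layer, because transport may set the response time.
3. Obtain rate constants from k = (k_BT/h) exp(−ΔG‡/k_BT), with pressure and site area factors. Keep the series apart, and solve each model for the temperature that gives a ten-second response.
4. If the temperatures agree, sliding does not affect your choice. If they differ, report the interval.

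Absolute computed rates can be far off, so compare both models with your curves and test the chosen setting on the sensor.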